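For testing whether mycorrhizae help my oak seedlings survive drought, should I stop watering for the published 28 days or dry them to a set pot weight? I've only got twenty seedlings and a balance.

I'd dry them to a set pot weight. Mycorrhizal seedlings often differ in size and water use, so a fixed 28 days can give your groups different droughts, and the published timing depends on someone else's pots and room.

Use ten seedlings per group, with equal weights of the same mix. Keep all ten controls, since some may survive even a supposedly lethal drought. Water thoroughly, drain overnight and weigh each pot. Dry a spare potful of mix to constant weight in an oven at about 105 °C, so you can calculate how much water each holds. Cover the soil with foil, record seedling heights and shuffle positions regularly.

Weigh every day or two, topping up the faster pots so that all decline together. Around 20 to 25% of the original water is a reasonable starting target, though it varies with the mix. Hold them there for three weeks, lowering everyone's target if the controls show little stress.

Then rewater and wait six weeks before scoring survival, because oaks that look dead often resprout. Twenty plants will reveal only a large survival difference, so also score leaf browning weekly, and check root tips in both groups for colonization at the end.

The fixed 28 days is better if you want the overall effect, including how quickly the plants exhaust their water, or can't weigh regularly.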